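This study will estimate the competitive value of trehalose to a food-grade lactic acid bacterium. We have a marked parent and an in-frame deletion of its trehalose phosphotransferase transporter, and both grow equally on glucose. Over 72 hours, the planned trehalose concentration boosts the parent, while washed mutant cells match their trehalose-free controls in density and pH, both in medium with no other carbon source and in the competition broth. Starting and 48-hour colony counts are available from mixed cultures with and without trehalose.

The transporter mutant will be analyzed as a strain that cannot use trehalose. Such deletions mislead when a second phosphotransferase system imports the sugar and supplies the intact enzymes, in which case a pathway-specific enzyme must be removed instead. Here the mutant gains nothing from trehalose at the working concentration, in the working broth, for longer than the competition lasts. That excludes a meaningful bypass under our conditions, and the matching curves also show no inhibition. No further construct is needed.

For each mixed culture, we will calculate the competitive index as the mutant-to-parent ratio at 48 hours divided by the ratio at inoculation. We will take logarithms and treat independently inoculated cultures as the replicates.

The primary estimate will be the difference in mean log index between cultures with and without trehalose, reported with a 95% confidence interval. The index without trehalose should lie near one and will reveal any general cost of the deletion or marker. A lower index with trehalose will be interpreted as the advantage of using that sugar in this broth.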